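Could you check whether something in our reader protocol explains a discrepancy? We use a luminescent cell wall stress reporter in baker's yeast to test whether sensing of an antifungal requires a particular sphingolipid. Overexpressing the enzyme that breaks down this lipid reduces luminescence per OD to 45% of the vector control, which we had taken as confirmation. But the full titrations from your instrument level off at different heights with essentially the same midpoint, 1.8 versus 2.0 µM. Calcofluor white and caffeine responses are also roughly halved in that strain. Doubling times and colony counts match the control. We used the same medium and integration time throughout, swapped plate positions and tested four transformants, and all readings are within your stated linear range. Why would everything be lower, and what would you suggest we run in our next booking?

Your checks make a reader problem unlikely. The same midpoint with a lower plateau, plus halved responses to two other stresses, points to a general effect, which overexpressing an enzyme can cause even with normal growth. The 45% therefore neither shows nor rules out that sensing requires the lipid. If cells sense a drug-lipid complex, changing lipid abundance should shift the antifungal's midpoint and spare the other responses.

The cause could be reduced reporter output, through lower reporter plasmid copy number, competition from the overexpression construct, or altered substrate uptake if you add luciferin to live cells. Alternatively, the enzyme's activity could dampen the shared cell wall integrity pathway. Check your existing untreated wells first, because a halved baseline with unchanged fold induction favors a general output effect.

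For the next booking, add a strain that accumulates the lipid, such as a deletion of the degrading enzyme. Titrate the antifungal, calcofluor white and caffeine from zero, scale each curve from its own minimum to maximum, and look for a lower midpoint with the antifungal alone. This approach comes from bacteria and doesn't work everywhere, so check that the lipid rises and that complementation reverses any shift.

To explain the dimming, run vector, active enzyme and a catalytically dead version with the antifungal titration and calcofluor white. Include the same three carrying a constitutive version of your luciferase on the same backbone. If that signal also halves, the effect is on output, and integrating the reporter or assaying lysates should remove copy number or uptake differences, respectively. If the dead enzyme also lowers the signal, suspect burden and use a weaker promoter.

If only the active enzyme lowers only the stress reporter, follow up with a phospho-Slt2 blot, though catalysis can disturb the whole pathway. Also confirm that the lipid actually falls, since enough may remain to support sensing, in which case a biosynthetic mutant would be a stronger test.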